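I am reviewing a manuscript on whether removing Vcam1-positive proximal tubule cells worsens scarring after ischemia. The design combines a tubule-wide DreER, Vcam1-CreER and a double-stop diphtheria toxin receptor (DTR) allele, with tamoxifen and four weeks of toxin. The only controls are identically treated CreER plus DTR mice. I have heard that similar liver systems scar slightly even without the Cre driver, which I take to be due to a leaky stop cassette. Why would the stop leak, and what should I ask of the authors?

The scarring is real, but leakage is a hypothesis. With Alb-DreERT2, p16-CreERT2 and double-stop DTR, four weeks of CCl4, tamoxifen and toxin produce very mild fibrosis in liver zones 1 and 2. It requires the broad driver and DTR, regardless of Cre.

Start from what tamoxifen does to the allele. Without Dre, the rox-flanked stop stays in place. With Dre, it is removed across the lineage, leaving non-target cells behind just one stop. If some transcription passed that stop, those cells could make enough receptor to be injured. Dre could instead remove the lox-flanked stop in rare cells. The genotype pattern fits both accounts.

Next, write each group's fibrosis as a sum, treating the contributions as roughly additive. Let I be scarring from the injury and shared treatments, B any background tied to Dre plus DTR, and A the effect of removing the subset. Triple-allele mice have I + B + A. Cre plus DTR mice have I, so the authors' comparison estimates A + B. Dre plus DTR mice should have I + B, so subtracting them should leave A. That advantage rests on reasoning from the genotypes, and B could well be zero in kidney. But a positive B would make neutral ablation look harmful, which bears directly on this manuscript's question.

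The authors can look for B as follows.

1. Put a few Dre plus DTR littermates through the full ischemia and tamoxifen schedule, half with toxin and half with vehicle.
2. Run toxin-treated Dre-negative mice alongside them.
3. Score Sirius red blind, separately in cortex and outer medulla, looking for an excess in carriers.
4. If that excess nears the claimed effect and is greater with toxin, try a reduced dose and reassess fibrosis and clearance.

Request this check, together with a main comparison against Dre plus DTR littermates given both tamoxifen and toxin, before accepting that losing the subset worsens scarring.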